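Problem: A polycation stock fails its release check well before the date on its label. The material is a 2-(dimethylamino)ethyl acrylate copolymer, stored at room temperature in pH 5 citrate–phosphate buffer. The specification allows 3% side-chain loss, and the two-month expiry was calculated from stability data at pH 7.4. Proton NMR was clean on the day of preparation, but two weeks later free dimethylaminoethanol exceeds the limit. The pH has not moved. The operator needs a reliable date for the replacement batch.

Likely cause: The calculation probably treated hydrolysis as proportional to hydroxide, crediting the acid with a 250-fold slowdown. The real benefit is nearer sevenfold at first and twentyfold later. An early burst also consumes much of a small allowance.

Remedy: Provisionally label the replacement for just under two days, from −ln(0.97) divided by an approximate initial rate of 0.016 per day at 22 °C. Then measure the released fraction x at pH 5, repeatedly on the first day and daily for a week. Fit two slopes to −ln(1 − x) against time, and extend the date only as far as both phases together permit.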